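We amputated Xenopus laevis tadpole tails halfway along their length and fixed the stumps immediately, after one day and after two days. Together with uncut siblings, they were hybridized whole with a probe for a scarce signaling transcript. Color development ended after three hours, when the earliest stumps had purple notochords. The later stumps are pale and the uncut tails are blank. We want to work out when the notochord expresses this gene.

Start with what produces color. The transcript must be present, probe and antibody must reach it, and the enzyme must have time to deposit dye. Before saturation, roughly:

signal ∝ transcript × access × development time.

With equal development times, signal tracks transcript only if access is also equal. Yet the notochord admits reagents poorly. Amputation opens it, and wound epithelium covers it within a day. A constant transcript can therefore appear absent, then induced, then repressed. Stopping when fresh stumps look ready makes this worse, because the easiest specimens set the time allowed for the hardest.

It follows that conditions must be chosen on healed tails, raising both access and time.

1. Pilot proteinase K on healed stumps, starting at 10 µg/mL at room temperature. Seek notochord staining with the wound epithelium and blastema preserved.
2. Digest the one-day and two-day samples for 15 minutes.
3. Give every wash in PBS with 0.2% Tween 10 minutes.
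4. Develop for about 24 hours in BM Purple with levamisole, stopping sooner if matched sense controls darken.
5. Run fresh stumps as positive controls under both ordinary and extended conditions, accepting possible saturation.

A sense probe is blank whether or not it gets in, so access needs its own test. Fix intact tadpoles and only then cut their tails. Fixed cells cannot respond to injury, so antisense-specific notochord staining reveals transcript that was already there.

Access remains unknown even after these changes, so intensity still cannot be converted to abundance. Confirm changes with a reporter or by hybridizing on sections. Slicing stained whole mounts comes too late, and quantitative RT-PCR of stumps mixes notochord with other tissues.

The timings themselves cannot be derived. They rest on limited qualitative experience with weak transcripts, and the contribution of each is unknown, so let your pilot decide.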